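Changing two arginines keeps the scaffold protein TKS5 off endosomes, apparently proving that it needs lipid binding to get there. But only one change removes lipid binding, and that barely affects recruitment. The other breaks an association with a membrane protein.

Mutations that stop HIV integrase binding RNA likewise stop it binding the host protein INI1, because both use the same surface. Tests of folding and catalysis miss this. Each field risks crediting one interaction with the work of two.

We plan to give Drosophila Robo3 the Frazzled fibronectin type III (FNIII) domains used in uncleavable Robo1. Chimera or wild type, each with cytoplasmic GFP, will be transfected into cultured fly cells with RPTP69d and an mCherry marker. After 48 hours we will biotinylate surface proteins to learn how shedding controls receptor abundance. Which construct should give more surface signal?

We would again be altering a structure for one purpose without asking what else it supports. Cleavage is our intended target, like lipid or RNA binding, and RPTP69d is the overlooked protein partner.

Expect wild type to have the advantage. RPTP69d raises its surface level, but neither detectably binds nor boosts the chimera. That could be misread as evidence that shedding promotes surface presentation. There is also a difference from the two examples: for unknown reasons, swapped Robo3 is still cleaved normally. Merely subdividing the swap may therefore never yield a resistant receptor. The following route is proposed, but not validated.

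1. Tag both ends of Robo3, and map the cut by comparing deglycosylated fragments with truncation standards.
2. Build small local changes, sparing the FNIII domains where possible and taking care near the membrane.
3. Require a fall in fragment divided by fragment plus full-length protein, and less ectodomain in the medium.
4. Confirm co-immunoprecipitation with Slit and RPTP69d.
5. Accept only candidates whose surface-to-total ratio rises with RPTP69d as wild type's does.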